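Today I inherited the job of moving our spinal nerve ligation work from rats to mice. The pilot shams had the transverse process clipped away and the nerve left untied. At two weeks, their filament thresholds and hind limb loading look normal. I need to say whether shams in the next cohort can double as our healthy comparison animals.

The clipped bone catches my attention. In rats, that surgery can leave the paw hyperalgesic at two weeks, hidden behind normal thresholds and loading. Reports are mixed and mice may differ, so I must check directly. Before surgery and on day 14, I will grade reaction intensity through mouse-appropriate forces well past withdrawal. I will then compare the operated paw's change in curve area, above its preoperative threshold, with the change in naive mice. Shams qualify only if the confidence interval rules out a meaningful excess.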